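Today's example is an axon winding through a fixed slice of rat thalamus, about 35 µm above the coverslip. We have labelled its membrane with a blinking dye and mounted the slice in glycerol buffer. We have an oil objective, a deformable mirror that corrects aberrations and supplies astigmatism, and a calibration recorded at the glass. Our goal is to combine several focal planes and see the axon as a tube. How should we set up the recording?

All our height information lies in how quickly a spot's width difference, wx − wy, changes with z. Divide the uncertainty in that difference by the slope, and you have the axial error.

At depth, higher-order spherical aberration left by the mirror lowers this slope, even in glycerol. Keep the coverslip setting, and your tube collapses into slabs. Recalibrate, and you still have the poor slope. So turn up the astigmatism as you go deeper.

How far? Simulate spots with the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where d is depth, ns and ni are the tissue and oil indices, and ρ is normalized pupil radius, with NAρ below ns. Refocus and subtract only the corrected modes. Fit spots at trial amplitudes with your usual software, and choose the amplitude that restores the coverslip curve.

At the microscope, correct aberrations, add that amplitude, record overlapping planes, correct drift and focal shift, and merge. Then look from the side for one hollow tube, because lateral sharpness cannot validate z.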